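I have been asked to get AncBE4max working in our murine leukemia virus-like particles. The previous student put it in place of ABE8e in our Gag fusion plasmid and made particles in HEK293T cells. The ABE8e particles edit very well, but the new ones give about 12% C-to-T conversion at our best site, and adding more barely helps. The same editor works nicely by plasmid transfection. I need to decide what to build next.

Before changing the enzyme, I should find out how much gets packaged. Gag and editor are translated as one protein, so our native viral Gag sequence could restrict supply however well the editor expresses alone. ABE8e may be fast enough to hide that. The plateau settles nothing, since underloaded particles could saturate uptake.

I will order the fusion's Gag with human-optimized codons and identical amino acids, leaving the rest of the fusion and the Gag-Pol helper alone. That may roughly double the cargo. I will make both versions together, using 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask. Cas9 and p30 ELISAs will give me editor per capsid. Dose curves come next, then a matched-dose comparison paired across several sites, because the evidence for this fix is narrow.

If cargo and editing both rise, supply was limiting. If cargo stays flat, I will check fusion expression and titrate fusion against helper. If only cargo rises, I will examine guide loading, release, uracil repair and the deaminase.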